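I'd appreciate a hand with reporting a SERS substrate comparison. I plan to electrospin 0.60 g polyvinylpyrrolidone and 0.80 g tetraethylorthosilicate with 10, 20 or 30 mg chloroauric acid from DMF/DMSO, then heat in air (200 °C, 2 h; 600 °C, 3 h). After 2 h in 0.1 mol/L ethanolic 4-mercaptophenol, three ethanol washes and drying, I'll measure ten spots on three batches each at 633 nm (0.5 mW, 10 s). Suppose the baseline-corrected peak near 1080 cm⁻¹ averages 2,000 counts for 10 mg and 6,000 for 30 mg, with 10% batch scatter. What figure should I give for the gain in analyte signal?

Heating converts your spun fibres into silica carrying gold nanoparticles. The tetraethylorthosilicate condenses, the chloroauric acid ends up as metallic gold, and three hours at 600 °C in air burns off the polymer and any remaining solvent. 4-Mercaptophenol then binds to exposed gold through sulfur, and the ethanol washes remove most unbound material. The bound molecules, especially those between closely spaced particles, give the strong ring mode with C–S stretching character near 1080 cm⁻¹.

Silica also has Si–O stretching bands in that region, so could the membrane be contributing to your peak? To change the ratio, it would need to supply an appreciable share of those thousands of counts. Amorphous silica is a weak Raman scatterer at 0.5 mW, and its features there are broad enough to be largely removed with the baseline. Any surviving carbon would give broad bands near 1350 and 1600 cm⁻¹, well away from your measurement. You can reasonably assign the peak to the analyte.

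The gain is therefore 6,000/2,000, or **3.0-fold**, which is a 200% increase. If the 10% scatter is the standard deviation between batch means, three batches give a standard error of about 5.8% for each formulation and about 8% for their ratio, or roughly ±0.25. Use three as your sample size, since the ten spots are repeated readings within a batch.

You could write: "Increasing chloroauric acid from 10 to 30 mg increased the baseline-corrected 4-mercaptophenol signal near 1080 cm⁻¹ by a factor of 3.0 ± 0.25 (propagated standard error; three batches per formulation, ten spots per batch) under identical acquisition conditions."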